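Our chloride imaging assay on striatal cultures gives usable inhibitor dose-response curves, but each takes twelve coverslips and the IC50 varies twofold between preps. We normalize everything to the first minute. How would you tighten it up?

I'd first change the normalization. The first minute corrects for starting signal, but not for each prep's response size, so it can leave the curve's plateaus, and therefore the fitted IC50, poorly defined. Keep a baseline correction, then scale responses between same-day vehicle and maximal inhibition controls.

- Fit all preps together on a log concentration scale, with a shared Hill slope and a log IC50 for each. Report the geometric mean and confidence interval, counting preps as replicates.
- If responses are repeatable, apply four or five ascending concentrations to each coverslip. Three such coverslips and a vehicle time control could replace twelve. If they run down or fail to recover, use single doses in a glass-bottom multiwell plate.
- Measure initial rates where possible, since endpoints approaching equilibrium or sensor saturation distort potency.
- Fix culture age, density, temperature, preincubation and stimulus strength. Chloride transport changes as cultures mature, and agonist concentration shifts a competitive inhibitor's IC50.
- Use single-use drug aliquots, and let the signal settle at each dose before taking a three-minute baseline. Measure evoked responses from there and plot any shift separately, since a blocker may itself raise chloride by depolarizing cells. If you see an unexpected rise, check membrane potential and repeat in low external chloride, where influx should disappear.

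Before changing anything at the bench, refit your existing data, then run two independent curves on one prep. If those differ twofold, work on dosing and measurement. If they agree, the variation is between preps, and you can report potency relative to a reference inhibitor. Twofold is respectable for primary cultures, so saving coverslips may be the bigger gain.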